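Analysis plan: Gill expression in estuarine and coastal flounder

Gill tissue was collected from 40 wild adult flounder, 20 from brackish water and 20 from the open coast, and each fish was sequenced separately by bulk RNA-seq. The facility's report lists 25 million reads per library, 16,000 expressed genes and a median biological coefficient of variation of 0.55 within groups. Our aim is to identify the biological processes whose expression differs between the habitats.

Rationale. We will use gene-set enrichment analysis (GSEA) with phenotype permutation. This test can yield spurious sets when within-group dispersion is very small, roughly 0.01 or under, because highly expressed genes then receive outsized scores that disappear on relabeling. Dispersion is the square of the biological coefficient of variation, which makes ours about 0.3. Scores stop depending on abundance once counts are well above 1/0.3, or about three reads. The condition for that bias is therefore absent, and a preranked analysis is unnecessary.

Procedure. Counts will be normalized by the median-of-ratios method. Every expressed gene will be scored by its signal-to-noise ratio, the difference between habitat means divided by the sum of the standard deviations. We will retain the default weighted enrichment statistic and permute habitat labels 1,000 times. Twenty fish per group provide ample distinct permutations, and reassigning whole fish keeps the correlations among genes intact.

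Reporting. Sets with a false discovery rate below 0.05 will be listed with their direction, normalized enrichment score and leading-edge genes.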